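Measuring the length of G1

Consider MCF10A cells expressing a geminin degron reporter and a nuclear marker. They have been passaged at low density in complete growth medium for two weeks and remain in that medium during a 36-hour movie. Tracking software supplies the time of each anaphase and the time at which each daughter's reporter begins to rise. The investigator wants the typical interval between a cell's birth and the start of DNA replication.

First consider the culture's history. In the first cycle after mitogen starvation, MCF10A cells appear to begin detectable EdU incorporation about an hour after reporter onset, so their entry times need an offset. These cells have had mitogens throughout. In cycling cells, the APC/C-Cdh1 inactivation that starts the reporter's rise roughly coincides with the start of replication, and the usual reading holds. Locate onset in the same way for every trace, calculate G1 length as onset time minus anaphase time, and report the median and spread. Adding an hour would overstate G1.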